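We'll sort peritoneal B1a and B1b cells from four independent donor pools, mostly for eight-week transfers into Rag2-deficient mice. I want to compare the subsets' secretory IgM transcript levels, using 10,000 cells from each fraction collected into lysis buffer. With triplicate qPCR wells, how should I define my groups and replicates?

Best answer: Grouping by sort label can fail when cells have time to multiply unevenly or change phenotype before measurement. After weeks in such hosts, B1a grafts can contain B1b cells too, blurring antibody comparisons. Labs report mixed results, so those comparisons call for checking both subset counts in every recipient.

That process needs living cells, though, and the ones you're measuring are lysed at collection. Nothing that happens in the mice can alter their RNA.

Use the sorted fractions as your groups. Average the triplicate wells, normalize to validated reference genes, and compare B1a with B1b within each donor pool. You have four paired biological replicates, and no recipient counts belong in this analysis.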